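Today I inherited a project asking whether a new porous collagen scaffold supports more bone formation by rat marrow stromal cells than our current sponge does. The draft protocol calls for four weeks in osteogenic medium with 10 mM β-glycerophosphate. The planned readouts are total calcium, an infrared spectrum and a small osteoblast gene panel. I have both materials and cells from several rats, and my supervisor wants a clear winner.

What would make this a fair contest? Both materials need the same phosphate exposure, and the draft cannot promise that. Cells liberate phosphate from β-glycerophosphate largely through alkaline phosphatase, so the dose changes with animal, maturity and time since feeding. A scaffold holding more enzyme gets more phosphate, which can alter my gene panel and pile up precipitate. I could crown the wrong material.

I would rather dose it directly. I'll make filter-sterilized 0.3 M sodium phosphate at pH 7.4, using dibasic and monobasic at approximately 4:1. A hundredfold dilution supplies 3 mM and replaces the β-glycerophosphate entirely. My base will be low-glucose DMEM with 10% serum, plus HEPES at 20 mM, ascorbate-2-phosphate at 50 µM and dexamethasone at 100 nM. I'll mix it weekly and change it twice weekly for 28 days.

Can I trust that dose here? It comes from limited work on human monolayers, and labs do not all agree. Rat cells in scaffolds need their own titration, so I'll bracket 3 mM, using confluent layers on gelatin as a reference, and follow phosphate in the spent medium. Pushing to 10 mM would invite precipitation and could suppress collagen synthesis. I also want cell-free scaffolds in the same medium, and induced constructs without supplemental phosphate for RNA.

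Then I need to know what the calcium represents. A convincing infrared trace does not rule out precipitate, so I'll check composition. After washing and fixing in Tris-buffered saline, with no PBS anywhere, I'll break the constructs up in 1 M HCl, extract at 37 °C for 48 hours and centrifuge. The o-cresolphthalein complexone assay gives me calcium, and malachite green gives me phosphate. I'll tabulate both beside their molar ratio.

A heavy deposit with calcium-to-phosphate far below 1.63 will not count as a win. Since collagen-bound ions enter that ratio, promising samples will also go for X-ray diffraction.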